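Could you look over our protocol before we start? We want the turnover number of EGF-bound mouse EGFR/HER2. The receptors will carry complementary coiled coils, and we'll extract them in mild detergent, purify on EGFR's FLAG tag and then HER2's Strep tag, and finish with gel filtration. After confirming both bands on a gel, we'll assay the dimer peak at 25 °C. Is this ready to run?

Your final evidence of purity is a single peak, yet your ingredients can assemble into two things of nearly that size. Species that travel together tend to be credited entirely to the one you wanted. Plant engineers meet this when boosting an upstream enzyme raises a native leaf compound that elutes almost with their product, taxadiene, and passes for extra yield.

Your possible companion is the EGFR homodimer, which EGF strongly favours. A mixture would still show both bands. You would overestimate heterodimer turnover if the homodimer is faster, and underestimate it if slower.

Limited evidence from kinase-deleted EGFR/HER2 shows that coils, two affinity steps and gel filtration can leave about half the dimers as homodimers, by an unknown route. That is reason to check your mouse constructs before assigning a rate. Measure the molar EGFR:HER2 ratio, R, in the assayed pool by quantitative mass spectrometry. With only these two dimers present, the heterodimer fraction is 2/(R + 1). Assay EGFR homodimers separately to correct for their share. Then compare with EGFR whose dimerization arm is replaced by a flexible linker, which should disrupt homodimers while sparing HER2 binding and phosphorylation, and measure that pool's composition too.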